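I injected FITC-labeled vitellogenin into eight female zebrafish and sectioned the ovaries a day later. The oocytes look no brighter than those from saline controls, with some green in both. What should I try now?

Try an anti-fluorescein antibody with a far-red secondary on your spare sections, including saline controls. Yolk autofluoresces green, especially after aldehyde fixation, and easily hides FITC. Look for puncta at the edge of vitellogenic oocytes.

If that is negative, check these in order:

1. The dose may have leaked or entered the gut. Inject two fish and scan a gel of plasma collected a few hours later for fluorescent vitellogenin.
2. The conjugate may be degraded or poorly labeled. Run the stock alongside, and remake it if fluorescence is weak or mostly at the dye front.
3. Few oocytes may have been taking up yolk. Use well-fed females a few days after spawning.

For a repeat, label lightly with Alexa Fluor 647, which avoids most autofluorescence and stays bright in acidic compartments.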